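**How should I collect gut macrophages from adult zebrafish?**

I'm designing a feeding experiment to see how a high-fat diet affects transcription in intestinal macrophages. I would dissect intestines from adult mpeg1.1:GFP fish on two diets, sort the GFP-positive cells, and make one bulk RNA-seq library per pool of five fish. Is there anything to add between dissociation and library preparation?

**Best answer:** You are relying on mpeg1.1:GFP alone to define a macrophage. In whole five-day gl22 larvae, that sort also yields cells with neutrophil, metaphocyte, dendritic-like and NK-like markers, plus cells expressing skin and collagen genes. The reporter appears to label some of these types in adults too. How mixed a gut sort will be is unsettled, so check yours. A diet that changed the mixture could look as though it had changed macrophage transcription.

1. Choose an acceptable purity now, such as 95%.
2. Obtain HCR in situ probes for *mfap4* in one color and for *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* in a shared second color. Verify each in intact larvae, and check the staining in adult gut.
3. Stain slides of sorted cells from both diets, leaving one without probes. Calculate the percentage showing only *mfap4*, and continue if both diets pass.
4. Otherwise, try fish that also carry a red *mfap4* reporter. Take live singlets positive for both, with a third color to reject neutrophils if available. Better purity without subset loss is not a given, so redo the slides and look for macrophages in the green-only fraction.
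5. Use the accepted gates for every replicate, and follow those markers in the sequencing data.

As for why it happens, the explanation is less secure than the mixture itself. The other immune cells contain *mpeg1.1* RNA, so they probably make their own GFP. Some cells, particularly neutrophils and skin/collagen cells, might instead get in through autofluorescence, doublets or attached macrophage fragments. Your slides estimate purity and won't distinguish these routes.

You don't need the cause to make the decision. Prepare bulk macrophage libraries from sorts that pass. If none does, compare the diets by single-cell RNA-seq, assigning identities by markers and confirming the relevant cells by HCR.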